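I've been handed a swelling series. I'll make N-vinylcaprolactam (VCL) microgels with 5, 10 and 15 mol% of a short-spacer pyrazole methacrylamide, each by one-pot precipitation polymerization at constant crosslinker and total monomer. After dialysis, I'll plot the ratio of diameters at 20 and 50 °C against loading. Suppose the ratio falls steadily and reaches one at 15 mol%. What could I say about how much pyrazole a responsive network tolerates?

My horizontal axis records what goes into the flask. That only describes the product if both components are taken up alike, and mine differ in reactivity. When one gets ahead, it can build something that the other has trouble joining. Supplying more of it may then widen the gap, so the axis would be distorted as well as shifted.

The methacrylamide is the one that gets ahead here. Its pyrazoles lie near the backbone, and probably make growing chains too hydrophobic for VCL, though that isn't established. The enrichment itself is known: roughly double the feed, and growing with loading. I'd be blaming each loss of swelling on far less pyrazole than was really there, and could badly underestimate the tolerance.

In particular, my last point wouldn't show a VCL network immobilized by 15 mol% comonomer. That batch feed can exclude VCL and give almost pure comonomer particles, however uniform they look.

I'll therefore plot against measured composition. For each product, I'll weigh dried material, mass m in grams, and find the comonomer moles n by proton NMR in deuterated chloroform against benzyl benzoate. Ignoring crosslinker, VCL moles are v = (m − nM)/139.2, where M is the comonomer's molar mass, and my axis becomes n/(n + v). To fill gaps in the series, I'll use lower feeds or add the comonomer about three minutes after initiation. That only reduces enrichment, so those samples will need NMR too.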